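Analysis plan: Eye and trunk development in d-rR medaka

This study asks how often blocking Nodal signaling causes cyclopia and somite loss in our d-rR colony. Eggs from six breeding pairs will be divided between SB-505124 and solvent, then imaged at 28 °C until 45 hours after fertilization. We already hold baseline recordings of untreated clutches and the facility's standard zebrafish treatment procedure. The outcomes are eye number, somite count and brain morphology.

Only embryos confirmed as blastulae (stages 10–11) at dosing will enter the analysis, and treated wells will receive 7.5 µM continuously. We will not adopt the zebrafish cleavage-stage start, because medaka exposed that early are reported to disintegrate.

We expect missing somites, severe central nervous system defects and frequent cyclopia. Each frequency will equal affected intact embryos divided by all intact embryos in that group, with disintegration reported separately. Since this condition has had little validation, a preliminary clutch will test it, and excess losses will prompt a staging review first.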